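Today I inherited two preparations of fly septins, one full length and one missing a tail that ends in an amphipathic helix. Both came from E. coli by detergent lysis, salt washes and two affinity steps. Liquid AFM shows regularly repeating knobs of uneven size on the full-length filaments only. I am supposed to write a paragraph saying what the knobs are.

What else would leave when that tail leaves? Anything its helix was holding would, including bacterial lipid. Salt would not dislodge it, it could apparently survive the detergent and both columns, and repeating sites would space it regularly. My images fit either explanation, and the case for septin lipid carryover is itself only indirect.

I therefore need chemistry on both preparations. I'll extract them alongside buffer with chloroform and methanol, then run TLC against phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and our detergent. Phosphorus in the washed organic phase, corrected for blank and spike recovery and divided by moles of complex, gives the load. Standards will tell me how little I could detect.

A positive result means washing resin-bound protein with CHAPS, removing it, rechecking load and integrity, and imaging before and after adding lipid back. I'll also compare tip-corrected volumes with 1.2 nm³ per kDa of tail and watch for fusion. If the knobs fuse, my draft will say "putative co-purified lipid clusters" until the assays are done.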